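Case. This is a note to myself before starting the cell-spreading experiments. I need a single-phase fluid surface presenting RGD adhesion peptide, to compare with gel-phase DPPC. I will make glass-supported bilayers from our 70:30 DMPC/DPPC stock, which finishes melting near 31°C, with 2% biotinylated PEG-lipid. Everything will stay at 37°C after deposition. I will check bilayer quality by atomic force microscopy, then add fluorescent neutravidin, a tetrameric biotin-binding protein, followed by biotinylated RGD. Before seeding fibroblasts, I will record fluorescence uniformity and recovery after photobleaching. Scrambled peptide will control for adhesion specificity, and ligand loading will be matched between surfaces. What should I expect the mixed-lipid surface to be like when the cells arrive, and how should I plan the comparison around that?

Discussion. At 37°C your stock is six degrees above the end of melting, so the bare bilayer should be fluid. Glass can shift the transition, but usually by only a couple of degrees, and you have excluded cooling during handling. The cells, however, meet the bilayer after protein has bound, whereas your atomic force microscopy comes before that.

How much protein is involved? At about 0.6 square nanometres per lipid, 2% gives one biotin per 30 square nanometres. Neutravidin covers roughly 25 to 30 and typically engages two anchors, so it could occupy nearly half the surface, close to the jamming limit for random adsorption. That is a crowded, multivalently attached coat, likely to diffuse much more slowly than the lipid alone.

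Could it also change the phase? Tying anchors together and packing protein over a mixture near its phase boundary could favour ordered, DPPC-rich patches, with ligand distributed unevenly between them and the fluid. The PEG spacer weakens that coupling, so demixing is a risk, while crowding follows fairly directly from the numbers.

Would your fluorescence checks notice? They would reveal large patches or general immobility. But domains below about 250 nanometres would look uniform, and bleaching would still recover through the continuous fluid around them. Nascent adhesions are about 100 nanometres across, so cells could respond to structures you had missed. Neither scrambled peptide nor matched average loading would separate that from an effect of fluidity.

Expect, therefore, a mostly fluid bilayer under a sluggish protein layer, possibly containing small ordered domains or clusters. I am fairly sure of the crowding and unsure of the domains, but you cannot assume a single phase.

Reduce the biotinylated lipid to about 0.2% on both surfaces. That still places a neutravidin roughly every 25 nanometres, within the 60 or so that fibroblasts are known to need for spreading on fixed ligand. Then move your atomic force microscopy to after neutravidin and RGD addition, at 37°C, and treat the comparison as fluid versus gel only once that finished surface is free of domains and recovers almost fully.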